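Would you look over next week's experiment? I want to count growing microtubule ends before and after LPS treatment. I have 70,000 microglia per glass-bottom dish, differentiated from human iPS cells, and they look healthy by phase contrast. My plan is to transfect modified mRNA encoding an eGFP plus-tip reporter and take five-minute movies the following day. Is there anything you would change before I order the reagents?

A hasty review would replace your mRNA with AAV-DJ and wrongly promise the same outcome as in mouse cultures. It is in neonatal mouse shake-off microglia grown with serum that mRNA, special capsids and week-long waits can be needless. In those cells, single-stranded CBh AAV-DJ at 5 × 10^4 genomes per cell gives low, uniform expression in two days without detectably raising inflammatory markers. Even there, labs disagree, and a local pilot is needed.

Your cells are human, so that shortcut cannot be assumed, and mRNA remains a sensible choice. Go ahead as planned.

Try a few mRNA amounts in spare dishes, and inspect them several hours later and again the next morning. Count healthy fluorescent cells, then choose the smallest amount that produces clear comets. Since transfection can itself activate microglia, compare untreated, reagent-only and mRNA-treated cells for inflammatory and interferon-response transcripts. Confirm that transfected cells still respond to LPS, and film stimulated and control dishes at matching times after transfection.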